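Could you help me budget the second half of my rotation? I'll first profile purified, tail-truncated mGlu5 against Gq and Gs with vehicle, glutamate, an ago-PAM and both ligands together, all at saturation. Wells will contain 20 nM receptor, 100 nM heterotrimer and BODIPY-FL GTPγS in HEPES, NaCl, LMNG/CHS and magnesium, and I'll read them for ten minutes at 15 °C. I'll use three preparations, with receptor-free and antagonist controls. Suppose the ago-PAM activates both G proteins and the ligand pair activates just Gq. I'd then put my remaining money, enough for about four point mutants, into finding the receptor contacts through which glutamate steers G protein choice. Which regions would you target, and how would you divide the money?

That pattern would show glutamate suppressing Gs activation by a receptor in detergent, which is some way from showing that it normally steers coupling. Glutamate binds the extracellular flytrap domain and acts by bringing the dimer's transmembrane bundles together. Would those bundles behave the same way with a bilayer around them? An LMNG/CHS micelle could shift the balance of active states or destabilize the doubly bound receptor, removing a Gs response that a membrane would support. That is only a possibility, but your three preparations and antagonist controls all share the detergent and cannot exclude it. Continued Gq activation does not settle it either, since the two partners may have different requirements.

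Spend about one mutant's share on bicelles first. Split one receptor preparation between detergent and lipid, and repeat all four ligand conditions with both G proteins, comparing each response with vehicle in the same environment.

If the pair activates Gs in lipid, leave the mutants unordered and finish the rotation documenting that dependence on environment. If Gs is still selectively lost, divide the rest equally among single mutants in intracellular loops 2 and 3, the likely G protein contacts, and the TM6 dimer interface.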